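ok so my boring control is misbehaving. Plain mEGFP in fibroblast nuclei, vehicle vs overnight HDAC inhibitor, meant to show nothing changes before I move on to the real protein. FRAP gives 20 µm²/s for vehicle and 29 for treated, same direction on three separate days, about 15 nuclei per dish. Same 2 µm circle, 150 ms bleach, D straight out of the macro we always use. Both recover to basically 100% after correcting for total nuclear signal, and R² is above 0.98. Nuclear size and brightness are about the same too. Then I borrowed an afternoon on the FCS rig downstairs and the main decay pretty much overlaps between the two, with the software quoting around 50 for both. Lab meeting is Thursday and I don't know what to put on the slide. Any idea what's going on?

Most likely your FRAP isn't measuring true D, and most of the mEGFP moves equally fast in both conditions. At 50 µm²/s, molecules move about 5 µm during a 150 ms bleach, far beyond your circle. The hole is therefore wider than the macro probably assumes, which makes D too low.

For the repeatable difference, I'd first suspect a small slow pool that shrinks with treatment. Slow molecules stay in the beam and bleach more deeply, so a few percent can drag down a one-component D while barely changing the main FCS decay. High R² and full recovery won't reveal that. Whether plain mEGFP has such a pool is disputed, so check your own nuclei.

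Before Thursday, refit your movies, simulating the actual bleach and delay inside the nuclear boundary and matching the first post-bleach profile. Fit one component first, tail included, then average the residuals per condition and inspect the earliest frames. Add a slow pool (start at 5% and 1 µm²/s) only where it removes a reproducible mismatch, then compare fast D and slow fraction separately. Compare one- and two-component FCS residuals too, and check that the cell-to-cell spread is tight enough to show a 45% change.

Also take z-stacks of ten nuclei per condition, since HDAC inhibitors can flatten cells, and height changes refilling from above and below. Overlay the averaged first post-bleach radial profiles as well. Bleach depth could shift with a slow pool, redox state or, if you always run vehicle first, laser drift. A real change in D is also possible, because decompacted chromatin could ease movement over microns while FCS samples only a few hundred nanometers.

For the next run, bleach for 20 ms or less, image as fast as possible, alternate dishes, and try two spot sizes. If the gap survives that and the refit, test it with half-nucleus bleaching or FCS at different focal volumes.

On the slide, show both methods with the FRAP daily means, and say: "Apparent FRAP D rises from 20 to 29 µm²/s, while one FCS session gives about 50 for both. Fitting artifact suspected, testing bleach timing and a possible small slow pool." Your real protein may be much less affected if it recovers over many seconds, though specific binding calls for a reaction-diffusion model.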